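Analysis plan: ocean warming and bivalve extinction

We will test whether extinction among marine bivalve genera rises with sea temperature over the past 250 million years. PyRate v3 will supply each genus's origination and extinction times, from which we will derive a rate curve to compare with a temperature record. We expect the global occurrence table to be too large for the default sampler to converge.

The temperature test inherits any error in those times, so we will estimate them by Gibbs sampling without -mG, ignoring preservation differences among genera. Enabling that option causes occasional late posterior jumps in some large bivalve datasets, and averaging would conceal them. Without it, the times nearly equal Metropolis-Hastings estimates.

Ten age-randomised replicates will be screened for jumps and compared on per-bin preservation. Large discrepancies will trigger newly seeded runs of the two most dissimilar, with ages fixed. Only converged runs will supply mean times, through -ginput, for the extinction curve.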